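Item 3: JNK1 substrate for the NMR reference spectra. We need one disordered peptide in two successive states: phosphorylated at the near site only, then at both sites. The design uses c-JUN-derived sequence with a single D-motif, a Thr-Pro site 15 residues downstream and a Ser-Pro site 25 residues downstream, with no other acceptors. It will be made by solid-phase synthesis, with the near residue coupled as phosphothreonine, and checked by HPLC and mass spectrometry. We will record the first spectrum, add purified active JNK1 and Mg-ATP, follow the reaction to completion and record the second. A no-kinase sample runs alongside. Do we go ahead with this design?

The peptide leaves the synthesiser with phosphate already on the near threonine, so the first state does not depend on catching a kinase reaction partway through. Deletion products and chains lacking phosphate could accompany it, but the planned HPLC and mass spectrometry address both. During the first acquisition it sits in buffer without enzyme, and phosphothreonine is stable at ordinary NMR temperatures and near-neutral pH.

Once JNK1 arrives, the D-motif binds its docking groove and the flexible chain samples the active site. A serine 25 residues downstream has ample reach, and its following proline supplies the required local recognition. The phosphothreonine lies ten residues from that serine and fifteen from the docking motif, so it is unlikely to obstruct either contact. Its charge might alter the rate, but the reaction is being followed to completion, so slower turnover would only lengthen the wait. Any preference of JNK1 for one site over the other is immaterial because only one remains available. With no other acceptors, prolonged incubation cannot produce a third phosphorylation.

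During that wait, the peptide could in principle lose phosphate or be cleaved. Purified kinase gives little reason to expect either, and both would produce unexpected resonances in the spectra already being collected. Binding to JNK1 could broaden signals near the D-motif, but at catalytic enzyme concentrations nearly all the peptide is free.

The doubly phosphorylated molecule then finds itself in a slightly different solution from the one used for the first spectrum. Magnesium can associate with phosphate groups, and small pH changes can move phosphoresidue peaks. The no-kinase sample, receiving the same Mg-ATP, shows the singly phosphorylated peptide under those conditions and for the same elapsed time. The small amount of acid released by turnover should be absorbed by a normal buffer.

Each state therefore has a clear route to a homogeneous sample, and the existing measurements would reveal the plausible departures. Go ahead with the design as written.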